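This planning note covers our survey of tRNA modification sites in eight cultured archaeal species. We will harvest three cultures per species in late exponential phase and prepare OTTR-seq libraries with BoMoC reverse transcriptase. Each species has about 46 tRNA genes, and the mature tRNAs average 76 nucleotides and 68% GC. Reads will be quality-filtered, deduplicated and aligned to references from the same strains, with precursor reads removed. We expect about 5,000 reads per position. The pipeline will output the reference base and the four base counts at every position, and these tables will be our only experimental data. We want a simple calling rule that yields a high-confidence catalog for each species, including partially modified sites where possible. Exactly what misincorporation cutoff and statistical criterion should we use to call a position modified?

We could reasonably start with 5% misincorporation and a binomial test. At 5,000 reads, that is 5,000 × 0.05 = 250 mismatches, far above ordinary sequencing error. Sampling noise is therefore minor, and the question is what else produces reproducible mismatches.

Same-strain references dispose of most genetic variants, deduplication limits PCR jackpots, and precursor removal keeps immature molecules from diluting the signal. Cross-mapping between similar tRNAs remains possible, but we can recognize vulnerable positions from the references.

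What we haven't measured is BoMoC's error rate on unmodified versions of these structured, GC-rich templates. A binomial test against one global rate assumes that it is uniform. If some contexts or read ends are error-prone, they could pass with tiny P values in all three cultures. Replication would not expose this, and we have no unmodified control.

Our tables can still help. Most positions should be unmodified or silent, so they give us an empirical background distribution, which we can separate by species and reference base. True modifications will inflate it somewhat, so we should use robust statistics.

We should therefore call a site when, in each of the three cultures, it has at least 500 reads and at least 5% mismatches, and the lower 99% binomial confidence bound exceeds the matching background median plus five scaled median absolute deviations. These thresholds are judgments and do not establish a false discovery rate. As precautions, we should withhold calls at read ends or where the mismatch matches a related tRNA, and label sites below 10% provisional unless they occupy a conserved modification position.

We can be fairly confident of recovering strong signatures such as m1G and m2,2G, and less so for partial sites. Mismatch fraction will not equal modification fraction, and silent modifications such as pseudouridine will largely be missed.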